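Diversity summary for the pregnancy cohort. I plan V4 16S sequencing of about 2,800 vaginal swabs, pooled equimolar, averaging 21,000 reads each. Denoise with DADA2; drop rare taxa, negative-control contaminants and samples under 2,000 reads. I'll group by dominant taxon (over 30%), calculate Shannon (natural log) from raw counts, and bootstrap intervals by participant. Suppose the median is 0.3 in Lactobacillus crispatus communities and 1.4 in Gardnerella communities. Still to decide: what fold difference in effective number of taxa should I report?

Shannon is a logarithmic index, so the medians need converting before taking a ratio. With natural logs, the effective number of taxa is exp(H), giving exp(0.3) = 1.35 for L. crispatus communities and exp(1.4) = 4.06 for Gardnerella communities.

Could unequal library sizes distort this, given that the counts are raw? Shannon is calculated from proportions within each sample, so depth matters mainly through missed rare taxa, which carry little weight. These communities are dominated by a few taxa, and every retained sample has at least 2,000 reads. Sampling bias is roughly (taxa − 1)/(2 × reads), or about 0.01 for 40 taxa at that minimum and ten times less at average depth. Even if one group had all the shallowest libraries, that would barely touch a gap of 1.1, so raw counts are fine.

The ratio is exp(1.4 − 0.3) = 3.0, and its interval comes from recalculating it in each participant-level bootstrap. I will report that **Gardnerella communities have about 3.0 times the median effective number of taxa (4.06 versus 1.35)**.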